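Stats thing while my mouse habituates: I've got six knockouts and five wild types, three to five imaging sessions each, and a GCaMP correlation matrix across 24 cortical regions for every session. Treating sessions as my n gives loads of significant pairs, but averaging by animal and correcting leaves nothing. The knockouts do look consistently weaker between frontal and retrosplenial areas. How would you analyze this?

Use animals as your n, since sessions from one mouse aren't independent, and gain power by testing fewer than 276 pairs.

1. Fisher z-transform the correlations and average within each mouse, matching movement and arousal across sessions.
2. Group regions into four or five anatomical networks and average within and between them.
3. Permute genotype across mice (all 462 assignments), using the maximum absolute t statistic to correct for multiple comparisons. For effects crossing network boundaries, the network-based statistic is better.
4. Plot all eleven mice with effect sizes and confidence intervals, checking whether knockouts are simply weaker everywhere.

Because you spotted the frontal-retrosplenial difference in these data, report it as exploratory. It may well be real, so make it the single prespecified test in a new cohort, powered for a smaller effect.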